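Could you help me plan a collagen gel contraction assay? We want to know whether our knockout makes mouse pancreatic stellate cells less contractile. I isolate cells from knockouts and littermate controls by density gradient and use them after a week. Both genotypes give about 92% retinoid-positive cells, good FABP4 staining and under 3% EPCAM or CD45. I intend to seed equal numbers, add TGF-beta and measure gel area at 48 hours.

Equal cell counts may give you unequal numbers of stellate cells. Surface mesothelium can co-purify, pass your checks and form perhaps a third of the culture. That proportion is poorly documented, and any difference between your genotypes could mimic a contraction defect.

1. Most importantly, measure each preparation on seeding day. Co-stain for SCA1 (fibroblasts) and GPM6A (mesothelium), and count both against total nuclei. Support this with qPCR for Dpt and Ly6a versus mesothelial Msln and Upk1b.
2. If either genotype has appreciable mesothelium, sort both identically. Keep SCA1-positive, retinoid-positive cells that are negative for F4/80, CD31 and CD45.
3. Recheck the product. You want much less Msln and Upk1b, with Dpt maintained. Aim initially for at least 90% SCA1-positive fibroblasts and below 5% GPM6A-positive cells, though these limits are unvalidated.
4. Measure Acta2 in sorted and unsorted cultures, because activation from sorting could affect contraction.
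5. Cast your gels with equal numbers of verified fibroblasts, with and without TGF-beta, using independent isolations as replicates.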